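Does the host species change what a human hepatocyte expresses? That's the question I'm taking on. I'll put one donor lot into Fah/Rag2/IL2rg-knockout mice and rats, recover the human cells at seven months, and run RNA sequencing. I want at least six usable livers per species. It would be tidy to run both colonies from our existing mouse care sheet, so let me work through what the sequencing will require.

First, it requires living rats. The mouse sheet withdraws NTBC and restores it after a set weight loss. Even with a tight 10% threshold, only around a third of rats with human grafts last five months on that. I'd be sequencing a few possibly unusual survivors. Rat liver failure is rapid, and the cue may come too late. In moribund rats, weight doesn't appear to keep pace with ALT and AST, although there are no numbers behind that and it may not apply to healthier animals.

So the rats need their own procedure:

1. I'll put a small untransplanted group through the cycle in step 4 for two months, because our line might differ from the one in which it's known to work. They'll have daily weighing, ALT and AST at each phase's end, and humane rescue criteria.
2. Injury without early rescue means I can proceed. If rescue is needed, I'll reduce the injury phase to five days. If enzymes jump while weight holds, I'll stay with fixed dates. If they move together, I'll also pilot a weight trigger at the low dose, since fixed dates haven't been shown to beat that.
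3. Recipients will get 30 mg/kg retrorsine intraperitoneally two weeks ahead of surgery. Host Ki67 should fall below the roughly 3% expected from cycling alone. That would confirm suppressed proliferation, while leaving retrorsine's own benefit to survival or repopulation undetermined.
4. One week ahead, I'll start alternating seven days of 0.2 mg/L NTBC in the water with four days of 5 mg/L.
5. I'll infuse 2.5 million hepatocytes intraportally and keep cycling.

Most rats should then pass five months, with successful grafts near 30% at harvest. I'll need to enrich the human cells and filter out host reads. Conditioning will also differ between hosts, so I can't attribute every expression difference to species. I'll state that limitation, budget extra rats, and book the pilot now.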